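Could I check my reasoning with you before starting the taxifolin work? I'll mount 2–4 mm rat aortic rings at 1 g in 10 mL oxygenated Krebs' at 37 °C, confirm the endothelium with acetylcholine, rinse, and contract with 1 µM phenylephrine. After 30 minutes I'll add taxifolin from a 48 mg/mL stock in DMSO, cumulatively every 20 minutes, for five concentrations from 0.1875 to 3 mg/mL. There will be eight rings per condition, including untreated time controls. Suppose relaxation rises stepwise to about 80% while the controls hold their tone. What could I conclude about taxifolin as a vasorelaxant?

The taxifolin starts in DMSO, and every addition carries that solvent into the bath. Reaching 0.1875 mg/mL from a 48 mg/mL stock takes about 39 µL, or 0.4% DMSO. With doubling steps, this rises to roughly 0.8, 1.6, 3 and 6%, totalling about 625 µL. The DMSO neither evaporates appreciably nor gets washed out, so the rings end in roughly 0.8 M solvent. Around 0.1% is usually tolerated, but several percent can substantially relax precontracted aorta and depress contractility. That could account for much of an 80% response, and it would rise stepwise with dose. Untreated controls exclude only spontaneous loss of tone.

The taxifolin itself reaches a nominal 0.6 to 10 mM. At the upper end, some may precipitate in Krebs', and its catechol group may oxidise over 100 minutes in warm, oxygenated buffer. The dissolved concentration could therefore fall short of the stated one, while the DMSO all remains. Finally, the transducer records only lost force, which could reflect either reversible relaxation or injury at these exposures.

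The result would show only that taxifolin plus DMSO lowers tone. Taxifolin may contribute, but its share, potency and maximum effect cannot be extracted from this design. Parallel rings need identical cumulative DMSO additions on the same schedule, followed by washout and recontraction in both groups to check viability. Preferably, taxifolin should also be tested at roughly 1–150 µM, which this stock allows with DMSO below 0.1%. Only relaxation beyond the matched vehicle would support calling it a vasorelaxant.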